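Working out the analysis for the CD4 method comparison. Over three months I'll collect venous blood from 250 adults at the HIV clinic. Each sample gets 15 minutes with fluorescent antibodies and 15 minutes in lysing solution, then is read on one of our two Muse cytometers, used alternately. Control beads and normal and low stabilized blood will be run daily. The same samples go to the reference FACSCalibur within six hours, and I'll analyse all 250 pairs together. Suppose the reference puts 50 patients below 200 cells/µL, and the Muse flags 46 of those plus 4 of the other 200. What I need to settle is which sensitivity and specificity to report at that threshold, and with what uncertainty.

The table contains 46 true positives, 4 false negatives, 4 false positives and 196 true negatives. Pooling is appropriate provided that neither handling nor instrument choice shifts counts enough to make it misleading.

The anticoagulant, presumably EDTA, preserves lymphocyte counts well over six hours, and routine mixing reverses settling. The antibodies also label monocytes, which carry less CD4 and are excluded by gating. Their fluorophores fade negligibly in a short, shaded incubation. Lysing solution can alter scatter and eventually damage white cells, but 15 minutes is normal exposure. Tubes and tips retain few lymphocytes, and the beads and stabilized blood are run separately, so they never touch patient samples. None of these steps should move counts appreciably.

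The remaining question is whether the two Muse units read differently. A plausible difference of roughly 5% amounts to 10 cells/µL at the threshold and would affect only borderline patients. A gap of around 15–20% could matter, but should be evident in the daily controls, especially the low blood. Alternation also spreads patients evenly between the units, and any disagreement they cause is already included in the eight discordant results. The pooled figures therefore describe the method as it is actually used.

The values to report are a sensitivity of 92% (46/50; 95% Wilson confidence interval 81.2–96.8%) and a specificity of 98% (196/200; 95.0–99.2%) for identifying counts below 200 cells/µL, with the FACSCalibur as the reference. The sensitivity interval is wider chiefly because it rests on only 50 patients. Analysing all 250 pairs together is sound.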